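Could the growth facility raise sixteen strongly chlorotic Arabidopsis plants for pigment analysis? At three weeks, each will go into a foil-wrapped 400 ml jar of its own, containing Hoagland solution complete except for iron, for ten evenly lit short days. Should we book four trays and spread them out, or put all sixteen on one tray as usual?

Sixteen together raises the question of sharing, since rivals for one supply each get less. Extra cystine transporters in cultured cells underperform, for example, probably because they compete for a partner protein.

In iron-starved Arabidopsis, manganese and zinc seem to add to the yellowing by entering through the induced iron-uptake system, so plants crowded into one solution accumulate less and stay greener. That requires a common solution, however, and your plants cannot reach one another's jars. Each already has 400 ml with both metals at full strength, as strong chlorosis requires. Book one tray, and we will put all sixteen on it.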